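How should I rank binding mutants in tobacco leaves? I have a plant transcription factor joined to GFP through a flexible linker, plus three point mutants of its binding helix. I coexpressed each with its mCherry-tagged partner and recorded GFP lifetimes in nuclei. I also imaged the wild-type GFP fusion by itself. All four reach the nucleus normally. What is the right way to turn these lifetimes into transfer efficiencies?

Best answer: You need three more controls first. Express each mutant without the mCherry partner, alongside its paired sample in the same session. Then calculate E = 1 − τDA/τD, using that mutant's amplitude-weighted lifetimes with the partner (τDA) and without it (τD).

Even a substitution far from GFP can come with a baseline shift as large as the FRET effect, and normal nuclear targeting doesn't exclude one. Against your wild-type reference, a longer baseline would look like weaker binding. Nobody knows how often this happens, so check all three.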